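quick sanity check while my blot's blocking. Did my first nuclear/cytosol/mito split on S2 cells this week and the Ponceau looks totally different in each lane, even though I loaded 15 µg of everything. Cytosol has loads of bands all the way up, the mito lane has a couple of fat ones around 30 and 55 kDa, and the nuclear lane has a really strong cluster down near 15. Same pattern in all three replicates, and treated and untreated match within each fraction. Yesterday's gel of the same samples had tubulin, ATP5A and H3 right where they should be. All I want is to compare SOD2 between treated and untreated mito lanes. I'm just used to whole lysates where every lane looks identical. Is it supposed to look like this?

Yes, that's how it should look. Each fraction contains a different set of proteins, so equal micrograms give different patterns. The nuclear cluster near 15 kDa is histones, and the fat mito bands are probably the ADP/ATP carrier and porin around 30 kDa and the ATP synthase alpha and beta subunits around 55 kDa. Your markers are in the right places and treated matches untreated, which is what counts.

Go ahead and normalise SOD2 to the whole-lane Ponceau signal in each mito lane, using an unsaturated exposure, then compare treated with untreated within each replicate. If you didn't photograph the Ponceau before blocking, ATP5A on the same membrane will do, provided your treatment doesn't change it.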